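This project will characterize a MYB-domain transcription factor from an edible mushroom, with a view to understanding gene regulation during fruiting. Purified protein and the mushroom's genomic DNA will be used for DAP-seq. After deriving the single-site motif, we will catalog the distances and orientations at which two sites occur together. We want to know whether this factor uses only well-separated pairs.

Consensus-pair counts will cover wide gaps, but cannot alone exclude tight pairs. In vitro, the plant protein AtMYB2 binds outward-facing sites 0–1 bp apart with one half unlike its monomer motif, and counting misses them. That is a reason to check this fungal protein, without assuming it behaves alike. We will derive whole-dimer matrices by SELEX, leaving both halves unconstrained, and compare their hits in real and shuffled peaks. Any unusual half will be tested by rewriting its informative bases and looking for a severalfold loss of matches. Pending those matrices, tight spacings lacking enrichment will stay unresolved.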